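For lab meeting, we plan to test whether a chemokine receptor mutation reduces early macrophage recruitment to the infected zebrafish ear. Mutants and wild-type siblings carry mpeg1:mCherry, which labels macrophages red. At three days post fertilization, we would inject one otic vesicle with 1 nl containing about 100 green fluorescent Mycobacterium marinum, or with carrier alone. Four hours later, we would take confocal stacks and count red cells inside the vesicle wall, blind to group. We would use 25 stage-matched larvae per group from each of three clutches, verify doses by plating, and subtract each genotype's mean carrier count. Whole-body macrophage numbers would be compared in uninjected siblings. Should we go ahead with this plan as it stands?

Your comparison depends on about 100 bacteria drawing in appreciably more macrophages by four hours than the injection does alone, so it is worth asking whether they might fail to. The needle wounds the epithelium and a nanolitre stretches a small cavity, both of which attract leukocytes. If that response swamped the bacterial one, subtraction would leave mostly noise, and a real defect could look like no effect.

From what I know of this system, though, the otic vesicle normally contains few or no leukocytes, careful carrier injections recruit only modestly, and macrophages reach locally injected M. marinum within a few hours at doses of this order. Your age, dose and timing are conventional for the assay. You also have a carrier group for each genotype, so the bacterial increment will be measured directly, and an altered wound response would be visible. A usable signal seems considerably more likely than a swamped one.

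Could the red cells mislead you? The mpeg1 reporter also labels some other cells in older fish, but at three days it is a good macrophage marker. Confocal stacks let you separate cells inside the wall from those lying over it, and blinding stops borderline calls from favouring either group. Four hours is also too short for this slow-growing bacterium to multiply much, so differences in bacterial growth or macrophage killing are unlikely to pose as differences in recruitment.

The mutants might instead have fewer macrophages to send, or lag in development, but your whole-body counts and stage matching address those explanations. Plating checks the dose, and siblings limit background differences. Counts will probably be only a handful of cells per ear, yet 75 larvae per group across three clutches should reveal a substantial reduction, even allowing for the uncertainty in the carrier means, although a subtle one could be missed.

None of these objections holds up well enough to justify a change, and I am reasonably confident the design answers your question. Yes, go ahead as it stands.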